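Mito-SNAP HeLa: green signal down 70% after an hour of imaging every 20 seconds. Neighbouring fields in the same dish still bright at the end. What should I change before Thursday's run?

Cut the light dose, because this looks like photobleaching. Bright neighbouring fields argue against dye loss or protein turnover, which would affect the whole dish.

For Thursday, start with a quarter of the excitation power and image every 60 seconds, giving about a twelfth of the dose at the same exposure. Recover signal with 2 by 2 binning or a slightly wider pinhole, take fewer z planes, and make sure the light is off between frames. If you need 20-second sampling for fission or fusion, keep it and record shorter movies. Find cells in transmitted light and use hardware autofocus.

If you can change dye, SNAP-Cell 647-SiR is usually more photostable, and far-red light is gentler on cells. Try 1 to 3 µM for 30 minutes, then three washes and a 30-minute washout. If you must stay green, a live-cell antifade such as ProLong Live may help.

Beforehand, take your planned number of frames in quick succession on a spare field, aiming for under 10 to 15% loss. Then run a full-length pilot, refocusing at the end to exclude drift, and compare it with an unexposed field. Fragmented or swollen mitochondria mean the dose is still too high. Bleach correction can tidy up modest fading, but it won't undo that damage.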